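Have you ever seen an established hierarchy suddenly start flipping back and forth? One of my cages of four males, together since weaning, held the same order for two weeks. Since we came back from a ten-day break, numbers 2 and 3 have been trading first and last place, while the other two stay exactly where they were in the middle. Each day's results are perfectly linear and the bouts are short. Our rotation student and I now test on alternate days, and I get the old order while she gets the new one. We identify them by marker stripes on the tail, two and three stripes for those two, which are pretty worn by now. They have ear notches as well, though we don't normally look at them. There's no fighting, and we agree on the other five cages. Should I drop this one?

Keep the cage. You and your student are almost certainly reading the worn stripes differently, so the same mouse wins every day under two names. A real reversal wouldn't follow the tester so neatly or leave the middle ranks untouched.

Before the next session, each identify all four mice independently by their stripes, then check the ear notches against your records. Re-mark them in different colours, refreshing the marks twice a week. If the swap is confirmed, correct the affected sessions with a note, excluding any where identity remains uncertain.

Should you both identify them correctly, run a session together and compare how you release the mice and record the winners.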